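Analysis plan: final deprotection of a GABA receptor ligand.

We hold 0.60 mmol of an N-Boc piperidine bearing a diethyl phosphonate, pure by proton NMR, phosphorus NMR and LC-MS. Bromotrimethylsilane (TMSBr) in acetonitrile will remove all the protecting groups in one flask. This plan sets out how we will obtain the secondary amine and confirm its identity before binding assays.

The usual first choice is TMSBr alone, trusting acid to keep the nitrogen protonated. However, the anhydrous mixture may contain too little acid, and the two equivalents of ethyl bromide released can ethylate the amine at room temperature. Evaporation cannot reverse this.

We will therefore include both 3-mercaptopropyl silica and triethylamine to capture ethyl bromide. Base alone could worsen alkylation. We will slurry the substrate with 2.1 mmol each of silica-bound thiol and triethylamine in dry acetonitrile under nitrogen, add 4.8 mmol of TMSBr dropwise at 0 °C, and stir at room temperature until LC-MS shows full deprotection. After filtering and evaporating, we will hydrolyze in aqueous methanol for an hour, add aqueous methanol washes of the silica, and desalt.

Any species 28 mass units heavy will be assigned by proton NMR after desalting. A methylene near 3.2 ppm suggests N-ethyl, while one near 3.9 ppm suggests monoester. Support for these additives comes from one compound family, so we will first run a tenth of the batch, scaling all amounts accordingly.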